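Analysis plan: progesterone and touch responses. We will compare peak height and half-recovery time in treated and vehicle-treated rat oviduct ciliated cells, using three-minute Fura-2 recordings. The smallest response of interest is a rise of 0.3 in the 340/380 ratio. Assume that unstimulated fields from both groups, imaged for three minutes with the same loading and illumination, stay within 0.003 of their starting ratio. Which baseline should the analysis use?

A ratio cancels only the decay that its two signals share, so Fura-2 baselines in these cells can drift and bias amplitude and recovery. That matters when an unstimulated field moves appreciably over the length of the experiment. Here, such fields move by at most one percent of the smallest response in both groups, which is negligible whatever produces it. We will therefore subtract each cell's mean pre-stimulus ratio, take the maximum as its peak height, and time the fall to half that height. We will keep this constant baseline throughout.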